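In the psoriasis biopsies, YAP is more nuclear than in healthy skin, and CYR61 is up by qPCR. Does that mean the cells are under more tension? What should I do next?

Not necessarily. Together those results suggest that YAP is more active, but tension is only one possible cause. In psoriasis, I'd first suspect the expanded pool of proliferating, basal-like keratinocytes, which normally have more nuclear YAP. Inflammatory and growth factor signaling can also activate it, and CYR61 in a whole biopsy could come from fibroblasts or vessels. Psoriasis-like cytokines can even send YAP into the nucleus while lowering myosin phosphorylation in stratified epidermis, possibly by weakening junctions, though that's less certain in patients.

I'd work through it in this order, starting with the tissue you have.

1. Compare like with like. Co-stain YAP with Ki67 or keratin 10, and measure nuclear to cytoplasmic ratios separately in basal and suprabasal cells, with one value per patient per layer. If the difference vanishes within matched populations, composition is the likely explanation. Nonlesional skin from the same patients is the best extra control.

2. Confirm the transcriptional response. Add CTGF, ANKRD1 and AMOTL2, ideally in separated epidermis, or localize CYR61 by RNAscope. Check that your reference genes are stable in lesions.

3. Look for evidence of tension. Stain for phospho-myosin light chain (Thr18/Ser19), E-cadherin and junctional vinculin, or use the alpha-18 antibody against stretched alpha-catenin if you can get it. Increased tension markers in the same cells as nuclear YAP would support your idea, while fragmented suprabasal outlines would favor junction loss, although these are still proxies. Phospho-staining needs promptly and consistently fixed tissue, so trust pattern over intensity.

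4. Test dependence in fresh explants or skin equivalents treated with IL-17A, IL-22 and TNF, at around 10 to 20 ng/mL each. Once YAP is up, give 10 µM Y-27632 or, separately, 20 to 50 µM blebbistatin for two to six hours, then read YAP and its targets. Include vehicle and inhibitor-only controls, since both drugs can disrupt junctions and raise nuclear YAP themselves, and protect blebbistatin from blue light. Avoid sparse cells on plastic, where YAP is already nuclear. Even on soft gels, monolayers can give the opposite myosin response to tissue.

If both drugs remove the increase, you can say it depends on contractility. If it persists, look at junction loss and Src, EGFR or Hippo signaling. To claim higher tension itself, you'll need a physical measurement in live tissue, such as junction recoil after laser ablation, since AFM indentation mainly reports stiffness.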